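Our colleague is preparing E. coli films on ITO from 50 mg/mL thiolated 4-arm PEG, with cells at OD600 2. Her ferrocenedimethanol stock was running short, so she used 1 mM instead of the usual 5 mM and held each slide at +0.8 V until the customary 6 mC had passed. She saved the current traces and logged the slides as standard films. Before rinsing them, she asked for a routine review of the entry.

Repeat the preparation at 5 mM mediator, and withhold the standard label from these slides. They probably carry very little gel despite reaching 6 mC.

Live cells appear to reduce oxidized ferrocenedimethanol, which returns to the electrode and registers more charge without having crosslinked anything. Below about 2 mM, oxidant delivery seems barely to exceed this loss, so waiting longer achieves little. An OD600 of 2 offers no protection, and 2 mM mediator would still be marginal.

To check, make films at both concentrations with equal charge, the same settling delay and about 0.1% fluorescent PEG. Record Q/(area × time) to compare delivery rates, then rinse and measure thickness and cell counts by confocal microscopy. The mechanism is inferred, but gelation at 1 mM with similarly sized inert beads replacing the bacteria would point to the cells.

Once back at 5 mM, use time to set thickness, expecting around 60 µm after a minute. If stock remains scarce, make fewer slides at full concentration.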